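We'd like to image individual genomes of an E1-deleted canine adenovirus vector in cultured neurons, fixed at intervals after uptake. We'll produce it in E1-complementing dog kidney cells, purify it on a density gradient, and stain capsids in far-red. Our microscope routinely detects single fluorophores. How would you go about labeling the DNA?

Sensitivity is the usual concern with single genomes, but a microscope that sees single fluorophores should be ample. The less obvious dependency is that any nucleoside tag must be made ready for DNA synthesis by the cells producing the vector. Lines vary in their tolerance of modified substrates, so a culture can yield plenty of product with hardly any tag in it.

For you, the dog kidney cells decide this, and an untagged stock would look like capsids delivering no DNA to neurons. With human adenovirus, the customary ethynyl-deoxycytidine (EdC) works in A549 cells but fails in the complementing lines HEK293 and HER911, despite replication. Kinase specificity is probably why. E1 itself hasn't been shown to be the cause, so for your line this is only a suspicion.

What works in those human producer cells is 5-vinyl-2′-deoxyuridine (VdU) with the intercalating acridine orange–6-methyl-tetrazine (AO-6MT). Ordinary tetrazine dyes are no substitute. Before making a stock, infect your producer cells on coverslips and compare 2.5 µM EdC, detected by copper click, with VdU at up to 50 µM. Stain the fixed VdU samples with fresh 50 µM AO-6MT for 4 hours at 37°C. A usable label should light up replication compartments above no-analog controls while preserving infectious yield. If VdU passes, supply it from early infection until harvest, and measure the labeled fraction of purified capsids before using any neurons.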